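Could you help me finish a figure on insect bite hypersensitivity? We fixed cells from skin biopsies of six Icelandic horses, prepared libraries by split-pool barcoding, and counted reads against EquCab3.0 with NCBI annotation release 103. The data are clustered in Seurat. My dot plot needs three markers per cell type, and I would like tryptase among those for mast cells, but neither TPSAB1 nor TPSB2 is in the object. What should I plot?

You probably need RET. In this annotation, tryptase appears to carry that unrelated kinase's symbol, whatever the library chemistry, so name searches miss its counts.

Find the cluster expressing MS4A2, FCER1A and GATA2, rank its markers by fold change, and look for RET or another surprising name. The evidence for this reassignment is indirect, so extract the candidate's protein from your reference and align it with human tryptases. Expect close homology, the catalytic histidine, aspartate and serine, and about 275 residues, against roughly 1,100 for true RET. If it matches, plot that row as "tryptase (annotated as RET)".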